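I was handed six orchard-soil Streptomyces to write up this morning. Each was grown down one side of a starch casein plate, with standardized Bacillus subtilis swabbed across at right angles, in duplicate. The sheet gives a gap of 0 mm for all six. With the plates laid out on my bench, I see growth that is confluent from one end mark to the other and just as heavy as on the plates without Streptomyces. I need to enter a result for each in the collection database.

Can I take these zeros at face value? A zero hides activity when the indicator survives beside the producer but fades or vanishes farther along, so what I need is a comparison with the controls over the full length. I already have it. These streaks were evenly inoculated and match the controls from mark to mark, which leaves no distant inhibition for the gap to miss. I will enter all six as 0 mm, inactive against B. subtilis on starch casein agar under these conditions, and move on.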